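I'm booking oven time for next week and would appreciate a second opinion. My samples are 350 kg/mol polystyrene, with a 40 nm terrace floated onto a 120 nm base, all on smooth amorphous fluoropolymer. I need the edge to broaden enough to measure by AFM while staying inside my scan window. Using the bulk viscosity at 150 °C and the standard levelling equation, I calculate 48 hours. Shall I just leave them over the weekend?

Plan for about six hours, and scan once before then. Your calculation omits slip, which dominates here even though slow flow partly suppresses it. On this surface, the slip length levels off at 300–350 nm beyond roughly 100 kg/mol, on a scale set by monomer size times the monomer count between entanglements. An allowance of 30 nm would suit only short chains. Take b ≈ 340 nm and h₀ = 140 nm, the base plus half the step. Then divide your time by 1 + 3b/h₀ ≈ 8. Include an identical film on bare silicon to calibrate viscosity.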